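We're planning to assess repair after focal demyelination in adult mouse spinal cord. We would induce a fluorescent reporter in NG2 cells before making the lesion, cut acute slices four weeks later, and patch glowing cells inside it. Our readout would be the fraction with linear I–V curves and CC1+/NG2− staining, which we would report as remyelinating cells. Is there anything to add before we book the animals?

Add a myelin basic protein (MBP) stain of each recorded cell, because your criteria can be met by cells that make no myelin. In barrel cortex slices from at least one NG2-lineage GCaMP3 line, cells picked by live fluorescence have exactly that profile yet lack MBP, even about three months after induction. Most likely they are still differentiating. Whether your spinal cord cells behave the same way needs checking, since counting them could overstate repair.

1. Start with spare fixed lesion sections, matched for age, region, induction and time after injury. Stain for your reporter, CC1 and MBP, and see how often labeled CC1+ cells have processes joining MBP+ sheaths.
2. In pilot recordings, fill cells with 5 mM biocytin and note how each was chosen.
3. Fix the slices and permeabilize overnight in 1% Triton X-100 with 10% goat serum.
4. Incubate for four nights with anti-MBP at 1:100 in that solution. Keep CC1 and NG2 in your staining plan.
5. Wash, then apply secondary antibody and fluorescent streptavidin for two days at 4 °C.
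6. Take confocal stacks in 0.3 µm steps and follow the filled processes. Believe a negative only if myelin at the same depth is stained. Spared tissue beside the lesion is a useful place to look.

Allow about a week, and remember that you learn the stage only after recording.

If labeled cells with sheaths are common in the sections but your patched cells lack MBP, your selection is passing them over. First try a reporter shown to remain bright in mature cells. If they are rare in the sections too, try marking myelinating cells independently of your line.

For your repair readout, count only cells with MBP+ sheaths. List the other linear, CC1+/NG2− cells separately as putative differentiating oligodendrocytes, and state that both groups were selected by live fluorescence.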